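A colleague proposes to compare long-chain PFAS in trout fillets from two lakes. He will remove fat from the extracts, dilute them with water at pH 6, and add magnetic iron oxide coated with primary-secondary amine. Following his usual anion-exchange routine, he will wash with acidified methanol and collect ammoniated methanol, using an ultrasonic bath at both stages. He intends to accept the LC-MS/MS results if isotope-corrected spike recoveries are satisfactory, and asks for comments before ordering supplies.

The main change I recommend is to stop treating the acidified methanol as waste. When this sorbent is loaded from defatted milk extract at pH 6, methanol releases long-chain PFAS even when acidified. Acetonitrile releases them too, and 30 seconds of sonication in plain acetone is the preferred elution. Those findings concern milk, so he must find out how trout extract behaves.

His acceptance test cannot tell him. Standards added before extraction are lost alongside the analytes, leaving a satisfactory corrected recovery even when little reaches the vial.

He should take spiked fillet and a blank through the sequence and retain everything, including the loading supernatant. Labelled standards go into each fraction only after collection. For each compound, he should calculate:

Share in fraction = blank-corrected amount / (amount spiked × proportion of extract loaded).

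He should also try acetone as the first solvent with the same accounting, since complete release cannot be assumed.

If much is unbound or missing, he must trace that before sampling. Otherwise, he should proceed, analysing every wash or eluate that carries a substantial share.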